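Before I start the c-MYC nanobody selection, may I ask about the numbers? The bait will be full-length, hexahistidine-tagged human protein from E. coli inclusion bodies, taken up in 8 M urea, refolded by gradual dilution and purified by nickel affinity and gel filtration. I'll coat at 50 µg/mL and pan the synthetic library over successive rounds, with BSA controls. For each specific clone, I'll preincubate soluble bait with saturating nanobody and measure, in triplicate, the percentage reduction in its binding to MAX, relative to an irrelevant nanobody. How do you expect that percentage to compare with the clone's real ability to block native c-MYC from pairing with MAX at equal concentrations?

Following c-MYC out of the inclusion bodies, I first wonder whether urea leaves it misfolded. It is largely intrinsically disordered, however, and its helix-loop-helix zipper folds on meeting MAX, so there is little native structure to lose. Aggregates are mostly left behind during purification. Any remaining molecules unable to bind MAX contribute to neither measurement, so they drop out of the percentage. They could soak up nanobody, but saturation covers that. Distortion would require much of the MAX signal to be nonspecific sticking, which is unlikely with soluble, gel-filtered bait.

On the plate, adsorption could hide some epitopes and expose others. That affects which clones I recover, but the blocking test uses soluble protein, so a clone recognizing only adsorbed bait will correctly score near zero.

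Bacterial protein also lacks human modifications. These could matter for an occasional epitope, but pairing with MAX does not require them.

I therefore expect the percentage to approximate each clone's real ability to block native c-MYC at the same concentrations and order of addition, with no large systematic bias. It describes blocking at saturation, so it does not establish potency at lower doses or disruption of preformed dimers in cells.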